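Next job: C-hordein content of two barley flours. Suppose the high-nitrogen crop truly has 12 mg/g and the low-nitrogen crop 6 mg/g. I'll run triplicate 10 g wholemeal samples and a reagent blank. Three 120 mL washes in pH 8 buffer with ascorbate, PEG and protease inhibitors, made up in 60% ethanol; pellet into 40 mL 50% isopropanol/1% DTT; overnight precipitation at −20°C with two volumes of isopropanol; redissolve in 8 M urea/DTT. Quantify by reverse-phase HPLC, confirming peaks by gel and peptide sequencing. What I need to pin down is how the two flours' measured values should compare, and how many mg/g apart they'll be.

The first question is whether the washes remove hordein before extraction begins. A purely aqueous pH 8 buffer would take out albumins and globulins while leaving most hordein behind. This buffer, however, is made up in 60% ethanol, which is a standard solvent for prolamins. C-hordein is especially vulnerable because it generally lacks cysteine, is monomeric, and dissolves in aqueous alcohol without a reducing agent.

Three 120 mL washes amount to 36 mL per gram of flour. The samples contain only 120 and 60 mg of C-hordein, so saturation will not limit the loss. As a rough illustration, removing 70% per wash leaves about 3%, or 0.3 and 0.15 mg/g, before any precipitation losses. The isopropanol/DTT step will then recover mainly disulfide-linked B- and D-hordeins.

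Treating both flours alike does not preserve their absolute difference, since a shared fractional loss shrinks that too. Even the twofold ratio is unreliable when the residue depends on particle size and trapped liquid. Triplicates could agree well, the blank could be clean, and sequencing could confirm residual C-hordein without revealing the loss.

I should make the wash buffer in water, or collect and quantify the ethanol washes as well, and check recovery through the precipitation step.

As written, both flours will read very low, probably below about 1 mg/g. The high-nitrogen flour may remain slightly higher, but likely by only tenths of a mg/g or less, far short of the true 6 mg/g.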